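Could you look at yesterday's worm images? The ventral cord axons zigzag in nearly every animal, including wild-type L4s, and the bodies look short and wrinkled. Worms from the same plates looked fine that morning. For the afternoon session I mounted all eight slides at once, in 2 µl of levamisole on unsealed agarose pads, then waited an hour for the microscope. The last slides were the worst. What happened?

Your mounts almost certainly dried out. With only 2 µl on an unsealed pad, the worms lose water and shrink, and their axons buckle into zigzags. Prolonged levamisole adds to this by contracting the body muscles. I wouldn't score morphology from that session.

Next time, mount one slide at a time once the microscope is free. Use a fresh 2 to 5% agarose pad and 5 to 10 µl of 5 mM levamisole in M9, seal with VALAP, and image within 20 minutes. Keep spare pads in a humid box.

To confirm, image wild-type L4s immediately and after an hour, on sealed and unsealed slides. If only the unsealed worms deteriorate, it was drying. If sealed ones also shorten, reduce the levamisole or switch to 10 mM sodium azide.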